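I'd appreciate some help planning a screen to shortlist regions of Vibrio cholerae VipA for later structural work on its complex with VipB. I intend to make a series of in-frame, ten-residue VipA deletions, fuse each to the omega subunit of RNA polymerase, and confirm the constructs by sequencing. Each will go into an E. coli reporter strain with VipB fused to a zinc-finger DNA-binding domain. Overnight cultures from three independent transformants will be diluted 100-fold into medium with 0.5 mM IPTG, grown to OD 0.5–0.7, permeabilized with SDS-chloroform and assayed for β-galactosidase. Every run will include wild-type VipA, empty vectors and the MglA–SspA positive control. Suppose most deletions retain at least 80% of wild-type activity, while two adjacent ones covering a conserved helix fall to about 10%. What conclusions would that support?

In this assay, VipA–VipB binding recruits RNA polymerase to the reporter, so activity depends on having enough folded fusion protein as well as on affinity. Deleting part of a helix could remove a contact, disrupt folding or lower the amount of fusion. Distinguishing these would take further work, starting with an immunoblot, but a segment needed to keep VipA folded and stable also belongs in a structural construct, so your shortlist is the same.

The result supports prioritising the conserved helix as necessary for a normal interaction signal, without establishing that it touches VipB. Two adjacent hits strengthen that choice, while the tolerated segments are individually dispensable in this assay.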